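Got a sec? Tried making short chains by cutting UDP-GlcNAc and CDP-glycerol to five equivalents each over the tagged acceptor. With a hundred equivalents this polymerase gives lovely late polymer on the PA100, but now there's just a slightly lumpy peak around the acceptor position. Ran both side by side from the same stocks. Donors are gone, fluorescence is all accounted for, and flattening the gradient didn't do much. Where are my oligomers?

They're most likely inside that lumpy peak. Five equivalents gives only about five repeats on average, and short chains needn't move far on a PA100. Adding galactose shortens retention while glycerol phosphate lengthens it, so the first five or so repeats can bunch around the acceptor, or even ahead of it. I'd expect GlcNAc to act like galactose, though the range may differ. A flatter gradient is unlikely to fix that lack of selectivity. Your hundred-equivalent reaction clears the stocks, and full fluorescence recovery argues against losses.

The quickest test is a different separation on the sample you already have. Mix some with an equal volume of 2 M sucrose, run a 25 to 30% polyacrylamide gel beside the acceptor and polymer, and image the tag, looking for a ladder or smear distinct from the acceptor. Keep that run short so small products stay on the gel. For exact lengths, or if the gel is ambiguous, collect the lump, desalt it and run negative-mode MS, looking for a ladder spaced by about 357 Da, the mass of one GlcNAc plus glycerol phosphate repeat.

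If you find only unchanged acceptor, the donors went elsewhere. Hydrolysis is the next suspect, since it can compete when transfer is slow, and these polymerases can also start untagged chains. Incubate enzyme and donors without acceptor and see whether they vanish as quickly. If so, use less enzyme, stop earlier and raise the acceptor concentration. The other possibility is that the enzyme extended a tiny fraction of the acceptor into long chains, leaving a late smear too faint to notice. Magnify the late baseline to check. In that case, limiting donor won't control length well, and you'd do better starting from an already extended acceptor or partially hydrolysing the polymer.

For the next attempt, run 2, 5, 10, 20 and 50 equivalents at fixed acceptor concentration, sampling at ten minutes, one hour and overnight. Follow the short chains by gel, since the lump should only move out towards the polymer at the higher ratios. To resolve and collect individual lengths, try amide HILIC from about 80 to 40% acetonitrile in ammonium acetate, or ion-pair C18 with triethylammonium acetate. Both use volatile buffers, so the fractions can be dried for MS.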